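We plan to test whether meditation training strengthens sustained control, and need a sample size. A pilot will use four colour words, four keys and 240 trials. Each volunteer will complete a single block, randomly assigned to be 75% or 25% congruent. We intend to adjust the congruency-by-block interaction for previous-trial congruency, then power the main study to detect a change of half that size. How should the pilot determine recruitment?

Carryover between blocks is the usual worry, but nobody here completes more than one.

More important is that recruitment rests on a score that may have two sources. A measure that rewards something incidental flatters whichever cases have most of it. When synapses are inferred from spike trains, information scores also reward one neuron predicting another's silence, so unconnected pairs can rank among the best excitatory candidates.

Here the incidental reward comes from a word requiring the response it required last time. Such matches favour congruent trials by two-thirds in probability in the 75% block, and by nothing in the 25% block. A 30 ms matching benefit would therefore supply 20 ms of interaction. We would overestimate the control available to be trained, and recruit too few people.

Words can retrieve responses from several trials earlier, beyond the reach of previous-trial adjustment, and this can account for the entire interaction. Published results are mixed, so let the pilot check it. On the complete trial log, mark whether each word's latest earlier response matches the one now required, as ±0.5. Remove first appearances and trials with errors now, one trial back or at that occurrence. Add the term to the multilevel model and inspect the interaction's confidence interval. If nothing remains, redesign before recruiting. Any remainder could still be contingency learning, so base recruitment for a control study on a pilot with unbiased diagnostic words.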